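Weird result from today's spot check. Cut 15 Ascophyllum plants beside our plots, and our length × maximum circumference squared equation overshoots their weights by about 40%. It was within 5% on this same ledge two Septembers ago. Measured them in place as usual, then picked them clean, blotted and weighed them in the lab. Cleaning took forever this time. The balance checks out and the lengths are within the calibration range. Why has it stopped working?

My best bet is that whatever took so long to pick off also inflated the circumferences. You measured the plants with their load of small mussels, Vertebrata or other epiphytes, then weighed them without it. Because circumference is squared, just 18% extra girth gives a 40% overshoot.

If you still have the 15 plants, rewet them in seawater, remeasure them clean and rerun the equation. If the predictions come back into line, fouling is your answer. Otherwise, cut another ten or so, from clean to heavily fouled, and measure girth in place and again after cleaning. Weigh the removed material too, since the overshoot should rise with the load relative to plant weight.

If it's mussels, don't strip the plot plants, because separating shoots bound by byssus threads breaks them. Switch to length and circumference around all shoots 2 to 3 cm above the holdfast, below the tangle. Recalibrate on plants cut outside the plots, regressing log clean weight on log(length × basal circumference). The fit is weaker, so trust plot totals over individual changes, but the measurement should hold up in mussel years. Keep tape height constant, and remeasure some fouled plants to check repeatability.

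If clean girths still overpredict, check technique next. A looser tape or different bunching can easily add that much, so have two people measure the same plants, ideally including whoever did the calibration, and agree on a tension. Check the tape against a steel rule as well, because a shortened end adds a fixed amount and affects small plants most. Should the measurements hold up, the plants may have changed shape, with grazing or storms stripping laterals and leaving less weight for the same dimensions. Look for bare axes and broken tips, which would call for a new calibration.

If it's epiphytes, record a simple fouling score with each plot measurement. Then harvest about 30 plants nearby, spanning the sizes and scores, and regress log clean weight on log(length × maximum circumference squared) plus the score, using the measurements taken in place. That also gives you a fresh equation if shape has changed.

I'd avoid dividing everything by 1.4, as fouling is usually patchy and could differ among plots and years. If you've already finished this year's survey, photographs may let you score it afterwards.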